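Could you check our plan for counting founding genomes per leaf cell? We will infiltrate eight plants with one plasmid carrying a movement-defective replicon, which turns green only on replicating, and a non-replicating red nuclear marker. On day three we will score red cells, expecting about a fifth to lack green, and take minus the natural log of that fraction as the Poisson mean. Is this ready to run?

Most people would ask about spread from neighbouring cells, but your replicon cannot move.

What made me pause was two colours feeding one estimate, since a proportion wrongly taken as known distorts whatever is calculated from it. Dengue prevalence estimates can read high at a new clinic, probably because they treat blood profiles within cases and non-cases as unchanged. Likewise, two replicons on one plasmid can found very unequally, and converting double-positives on a 50:50 assumption can halve the founder estimate. That design needs both single-colour counts as well.

However, the error requires founders to be divided between colours, and all of yours are green. Red merely identifies cells that received the plasmid, so you observe the Poisson zero class directly, with no share to assume. Go ahead as planned. If a fifth lack green, report about 1.6 detectable founders per marked cell, with an interval from resampling plants.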